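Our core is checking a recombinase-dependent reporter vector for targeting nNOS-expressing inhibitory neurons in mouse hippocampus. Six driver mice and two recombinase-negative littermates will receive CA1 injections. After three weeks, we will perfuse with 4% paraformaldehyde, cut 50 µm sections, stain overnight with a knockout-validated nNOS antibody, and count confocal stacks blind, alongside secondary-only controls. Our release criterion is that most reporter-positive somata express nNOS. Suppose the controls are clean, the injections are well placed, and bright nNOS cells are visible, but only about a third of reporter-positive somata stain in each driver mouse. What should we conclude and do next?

A third falls short of our criterion, but does an unstained soma really lack nNOS? Clean recombinase-negative littermates argue against substantial leak, although two animals cannot exclude rare events. Good placement makes a missed target unlikely, and blind counting with the same result in six mice argues against observer bias or one bad perfusion.

That leaves us weighing true mistargeting against incomplete detection. Knockout validation tells us that the antibody's signal is specific, and secondary-only controls tell us about background. Neither establishes sensitivity. Hippocampal interneurons vary widely in nNOS content, so bright cells can coexist with many that fall below threshold, especially after firm aldehyde fixation. Overnight staining may also leave the middle of a 50 µm section poorly labeled. Meanwhile, a little recombinase can switch on a strong reporter, making weakly expressing cells look fully positive. We think undercounting is the likelier explanation, though we cannot yet show it.

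Could the driver be labeling the wrong cells? Developmental expression alone is an unlikely cause if we inject adults, since recombination requires recombinase to be present after the vector arrives. Ectopic adult expression remains possible, however. CA1 pyramidal cells can also express some nNOS, so even faithful recombination could label excitatory neurons. A stronger antibody stain alone would not settle that question.

We should therefore hold release and record the result as unresolved, without rebuilding the vector. On remaining sections from these mice, provided their RNA is preserved, we should run fluorescent in situ hybridization for Nos1 and Gad1 with reporter detection, scoring blind against a negative-control probe. If most reporter-positive somata contain both transcripts, the immunostain probably undercounted and we can release on that documented basis. If most lack either, while neighboring interneurons hybridize well, this driver and vector combination fails for its intended use.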